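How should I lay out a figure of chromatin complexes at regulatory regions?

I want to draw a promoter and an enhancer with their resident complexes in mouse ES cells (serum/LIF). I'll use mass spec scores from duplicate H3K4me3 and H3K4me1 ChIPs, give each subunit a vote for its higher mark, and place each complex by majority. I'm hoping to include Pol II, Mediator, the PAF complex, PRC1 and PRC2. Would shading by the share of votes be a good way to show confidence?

Your figure could show PRC2 on the enhancer, in the darkest shade, when it belongs on the promoter. In these cells Suz12, Ezh2, Jarid2 and Mtf2 each score marginally higher with H3K4me1, whereas ChIP-seq finds them at promoters. Members of one complex are recovered together, so a unanimous vote isn't four independent confirmations.

Shade by the H3K4me3/H3K4me1 ratio instead, and tag every Polycomb subunit before placing anything. Look at Polr2a and Esrrb in both replicates as your promoter and enhancer anchors. If they are indistinguishable, the pulldowns need troubleshooting before you draw.

If PRC2 is well over on the H3K4me3 side, place it from your own data. If it is about even or on the H3K4me1 side, place it from ChIP-seq, and leave it off the enhancer in the meantime.

Watch PRC1 and PAF too. Their subunits Cbx7 and Ctr9 narrowly win promoter calls, yet their ChIP-seq signals track both marks about equally. Add an "ambiguous" area for such cases, and use the legend to identify the positions that came from ChIP-seq.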